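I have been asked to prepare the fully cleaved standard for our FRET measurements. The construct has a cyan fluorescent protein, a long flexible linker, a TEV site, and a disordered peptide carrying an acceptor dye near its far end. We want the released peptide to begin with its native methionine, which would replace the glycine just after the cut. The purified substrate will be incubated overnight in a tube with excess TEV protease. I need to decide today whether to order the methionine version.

Methionine at P1′, the position after the cut, is generally tolerated in vitro. When would I distrust that? I would worry inside cells, with limited protease and a site pressed against a folded domain. Much of that substrate can survive overnight co-expression, and the extra slowdown from methionine can nearly stop cleavage. There I would keep glycine and add a charged spacer after the site.

My substrate has flexible chain on both sides of the site, and it will be digested in purified form with excess enzyme. Nothing folded crowds the site, and protease is plentiful, so the usual specificity tables are the right guide. I have no reason to add a spacer or give up the native first residue.

I will order the methionine version and run the normal overnight digest beside a sample without enzyme. As with any standard, I will confirm on a gel that the dye has left the full-length band and check that corrected FRET is near zero. Then I can aliquot it.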